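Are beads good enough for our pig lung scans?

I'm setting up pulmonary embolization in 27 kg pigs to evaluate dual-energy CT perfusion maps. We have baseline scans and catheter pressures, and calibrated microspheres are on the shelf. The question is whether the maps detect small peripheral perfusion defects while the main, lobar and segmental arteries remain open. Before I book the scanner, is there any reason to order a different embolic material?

Best answer: Keep the microspheres. They disappoint when you need lasting proximal obstruction with severe hypertension, because they travel to the periphery. That job calls for long silk strands, which plug large arteries. You want those arteries open, so peripheral lodging gives you exactly the right lesion. Choose a diameter that matches your target vessels, suspend the beads well, and inject small aliquots into the selected segment while watching pulmonary pressure, systemic pressure and cardiac output. Then rescan with unchanged settings and confirm the beads' location by histology.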